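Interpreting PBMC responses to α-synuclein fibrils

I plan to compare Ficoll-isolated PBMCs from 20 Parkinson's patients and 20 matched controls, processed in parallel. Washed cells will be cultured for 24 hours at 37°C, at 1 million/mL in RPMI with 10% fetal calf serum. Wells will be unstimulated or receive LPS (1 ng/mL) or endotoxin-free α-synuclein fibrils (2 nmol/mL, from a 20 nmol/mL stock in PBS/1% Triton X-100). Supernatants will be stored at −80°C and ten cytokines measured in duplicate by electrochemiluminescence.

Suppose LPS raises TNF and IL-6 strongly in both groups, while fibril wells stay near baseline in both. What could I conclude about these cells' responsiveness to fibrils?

Let's work out what goes into a fibril well. Going from 20 to 2 nmol/mL is a tenfold dilution, so we also add Triton X-100 to a final 0.1%. That is 1 mg/mL, or about 1.6 mM. Triton forms micelles at roughly 0.2 to 0.3 mM and breaches cell membranes at around that concentration, so we are five to eight times above it, at a level routinely used to permeabilise or lyse cells.

Could anything soak it up? Ten percent serum gives us roughly 40 µM albumin. Even allowing several detergent molecules per albumin, we remove only a few tenths of a millimole per litre. A million cells per mL contribute only micromolar amounts of membrane lipid, and serum lipids add modest capacity. We would need to sequester about 90% of the detergent, and these sinks fall well short.

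Now we compare rates. Membranes fail within minutes, whereas substantial TNF and IL-6 production takes hours of transcription and translation. The cells will be dead before they can respond. Leakage might release a little preformed material, but resting PBMCs store very little TNF or IL-6, so the supernatant would look much like baseline. The LPS wells receive no Triton, so their strong response shows only that the cells were competent without detergent.

We could therefore conclude nothing about responsiveness to fibrils, or about a difference between patients and controls, because the flat result is what detergent lysis predicts. We should prepare the fibrils in detergent-free PBS, or pellet and wash them thoroughly, then recheck their concentration and fibrillar state. Before using patient samples, we should run matched vehicle, LPS plus vehicle and a viability stain. With the present buffer, we would expect dead cells and loss of the LPS response.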